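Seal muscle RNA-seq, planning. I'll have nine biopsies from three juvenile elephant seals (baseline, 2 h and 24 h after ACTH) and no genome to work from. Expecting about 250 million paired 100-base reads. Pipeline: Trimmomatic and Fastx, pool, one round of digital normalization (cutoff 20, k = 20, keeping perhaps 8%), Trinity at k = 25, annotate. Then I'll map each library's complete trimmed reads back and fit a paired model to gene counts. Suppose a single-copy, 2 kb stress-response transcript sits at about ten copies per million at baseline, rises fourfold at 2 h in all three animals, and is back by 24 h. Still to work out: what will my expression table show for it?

Digital normalization suits data with redundant coverage, and it deliberately flattens abundance. Counting the retained reads would largely erase this response. Here, however, they only build the reference, while the counts come from the complete libraries, so the fold change is preserved.

Assembly still requires enough coverage, which matters in muscle because contractile and mitochondrial transcripts take a large share of reads. Treating ten copies per million as roughly ten fragments per million, this transcript averages twenty across the time points. With 250 million pairs, that gives roughly 5,000 pairs, or 500-fold coverage over 2 kb. Normalization reduces this to around the cutoff, and coverage of 20 at k = 20 remains roughly 19 at k = 25 for 100-base reads. That is adequate for Trinity. The 8% retention mostly reflects removal of highly redundant reads and is not applied uniformly.

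Counting without a genome also relies on reads being assignable to one gene. Alleles or isoforms could yield several contigs, but a single-copy transcript should usually group into one Trinity gene. Even a split would leave each piece with the same fold change and usable counts.

The table should therefore show the transcript, probably near full length, at about 10, 40 and 10 per million. At roughly 28 million pairs per library, that means roughly 280, 1,100 and 280 counts per animal before trimming and mapping losses, or half that if 250 million counts individual reads. The paired model should give a log2 fold change near 2 at 2 h, very likely significant, and near zero at 24 h.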